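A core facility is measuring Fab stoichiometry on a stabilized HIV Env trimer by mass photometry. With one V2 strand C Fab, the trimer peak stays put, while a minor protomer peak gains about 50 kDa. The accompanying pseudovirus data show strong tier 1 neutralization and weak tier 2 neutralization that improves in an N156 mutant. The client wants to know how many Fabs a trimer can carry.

Begin with what moves a peak. Each bound Fab adds about 50 kDa, so occupancy = (complex mass − trimer mass) / 50 kDa. But Fabs bind only exposed surfaces. A free protomer displays parts of V2 that its neighbors cover in a closed trimer. Zero occupancy may therefore describe only the closed state, and bound protomers need not mean that the Fab broke anything.

In occluded-open Env, the protomers rotate outward and expose those surfaces while staying assembled. The N156 glycan stabilizes the apex, so better neutralization without it suggests this remedy:

1. Make an N156Q trimer, retaining N160 and the other stabilization.
2. Test PGT145 binding before purifying with it, since some N156 mutants bind poorly and form more non-native particles. If binding is weak, consider 2G12, provided it binds. Finish with size exclusion.
3. Confirm intact trimers by EM, because mass cannot establish shape.
4. Incubate mutant and parent with Fab overnight, then compare occupancies.

Support comes from a few Fabs in low-resolution EM, so verify any shifted species by imaging.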